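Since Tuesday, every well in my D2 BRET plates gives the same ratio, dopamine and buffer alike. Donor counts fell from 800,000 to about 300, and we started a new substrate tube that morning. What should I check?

The new substrate tube is the likeliest cause. At 300 counts you are reading essentially instrument background, so the ratio is the same everywhere and says nothing about the receptor.

Check the label first, because the substrate must match the donor: usually coelenterazine h for Rluc BRET1, coelenterazine 400a for BRET2, or furimazine for NanoLuc. Then check how it was prepared. A drop of over a thousandfold suggests the wrong compound, a dilution error or undissolved material more than ordinary aging. Coelenterazine should be dissolved in ethanol or methanol, then diluted into buffer just before use, typically to 5 µM final.

The quickest test is to give a few wells of transfected cells the suspect substrate, give others an old or borrowed working stock, and read total luminescence within five minutes. Include untransfected cells and, if available, cells or lysate known to contain active luciferase. If only the borrowed stock lights up, replace your tube, ideally from another lot.

If both substrates fail on your cells but work on the positive control, the donor isn't being expressed. Look for acceptor fluorescence under a microscope. Its absence points to a failed transfection, so repeat with fresh reagent and proven DNA, while normal fluorescence points to the donor plasmid being wrong or left out.

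If total luminescence is strong but the BRET channels are dark, or even the positive control fails, check the reader's filters, optic module, gain and integration time against a run from before Tuesday. Reading the plate on another instrument will settle that.

Once counts are back in the hundreds of thousands, run a dopamine curve before using any test compounds, and repeat the plates read since Tuesday. Keep substrate in small, tightly sealed aliquots in the dark at −20 °C or colder, and save one to compare with each new tube.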